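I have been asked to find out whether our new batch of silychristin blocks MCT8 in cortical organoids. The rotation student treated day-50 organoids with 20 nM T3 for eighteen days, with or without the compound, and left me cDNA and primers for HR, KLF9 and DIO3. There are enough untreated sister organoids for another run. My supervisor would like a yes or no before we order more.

Above all, I need to measure how much T3 the organoids remove from their medium, and whether silychristin reduces that. The cDNA cannot give me a verdict. After weeks with T3, silychristin can push those three genes above T3 alone, and so can a deiodinase inhibitor. The rise is unexplained, and if I insisted on a fall I might reject a good batch.

I will divide the sister organoids among vehicle, 20 nM T3, T3 plus 100 µM silychristin, and T3 plus 30 µM iopanoic acid, my deiodinase reference. I also need T3 medium incubated without tissue. Each culture gets six to ten organoids in 4 mL, with inhibitors added 24 hours ahead of the eighteen-day co-exposure. I will collect all media 48 hours after the final complete change for LC-MS/MS.

My endpoint is depletion = 1 − (T3 with organoids / T3 without organoids). I expect roughly four fifths of the hormone to disappear with T3 alone, and about half as much if the batch works. A pilot in our line will fix the cutoff, and the run only counts if iopanoic acid clearly lowers depletion. I must compare size and apoptosis too, because less tissue would also consume less hormone.

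Next I will quantify 3,3′-T2 and its product 3′-T1 and calculate T2 / (T2 + T1). Lower depletion with a share like that of T3 alone would fit a transport block. A share near one would point toward deiodination. I will also compare summed metabolites with the T3 lost, remembering that recovery can be incomplete.

For support, I will run the qPCR, expecting increases, and count SOX2-positive nuclei. Inhibition should soften the T3-driven fall in their fraction, which bulk SOX2 RNA can miss.

These expectations come from a single laboratory using high doses, so my controls must bear them out, and I cannot exclude off-target effects.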